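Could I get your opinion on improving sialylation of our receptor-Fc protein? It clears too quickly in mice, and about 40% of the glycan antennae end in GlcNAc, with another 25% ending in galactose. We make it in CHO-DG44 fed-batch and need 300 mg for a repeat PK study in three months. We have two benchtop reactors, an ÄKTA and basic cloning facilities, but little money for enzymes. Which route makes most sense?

I'd supertransfect your line with B4GALT1 and ST6GAL1 under a new selection marker and use the stable pool. Missing galactose is the larger bottleneck, but adding it without sialic acid invites asialoglycoprotein receptor clearance. Allow six weeks for cloning and selection, and four for production and purification.

Meanwhile, test 5 to 20 mM galactose, 1 to 4 mM uridine and 1 µM manganese chloride on the parent line. Galactose boluses can look inactive on top of full glucose. This varies between labs, so also try replacing 40 to 80% of fed glucose with galactose, watching residual glucose. Carry the best feed forward. Harvest above 80% viability to limit sialidase damage.

Make about 1 g, follow Protein A with a shallow anion exchange gradient, and keep the later, more sialylated fractions, checking their glycans before dosing.

If the pool isn't ready by week seven, fractionate supplemented parental material instead. Enzymatic remodeling is probably affordable only with homemade transferases.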